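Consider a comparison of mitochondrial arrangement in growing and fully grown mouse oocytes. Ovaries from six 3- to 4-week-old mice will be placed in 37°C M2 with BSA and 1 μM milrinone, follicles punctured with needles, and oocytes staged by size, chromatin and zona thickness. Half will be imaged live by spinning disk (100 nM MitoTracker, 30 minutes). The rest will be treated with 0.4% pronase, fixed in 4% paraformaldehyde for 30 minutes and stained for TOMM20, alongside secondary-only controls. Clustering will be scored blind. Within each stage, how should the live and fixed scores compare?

I'll start with what each signal represents. MitoTracker accumulates in mitochondria, generally according to membrane potential, while TOMM20 staining marks their outer membranes regardless of activity. A patch of highly polarised mitochondria could therefore look more prominent live. To change a clustering score, though, that bias would have to invent or conceal a concentration many micrometres across. In healthy oocytes given a modest 100 nM label, I expect differences mainly in contrast.

Next I wonder whether puncturing follicles could make mitochondria clump. Both groups undergo the same release, so any such clumping would appear in both and would not separate their scores. It would matter for a claim about intact ovaries, but it would require wholesale rearrangement inside a cell cushioned by its zona and promptly held in warm medium. I would expect injury to give irregular clumps in visibly damaged cells, so it is an unlikely source of a consistent, stage-specific pattern. Ovary sections could confirm that separate point.

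The fixed group alone receives pronase and paraformaldehyde. Pronase digests the zona from outside and has no access to mitochondria while the plasma membrane is intact. Thirty minutes in 4% paraformaldehyde should preserve arrangement at this scale, with perhaps slight shrinkage. If there were no real clusters, I would expect dispersed puncta by both methods, and the secondary-only controls would reveal bright patches caused by autofluorescence or stray secondary antibody. Milrinone meanwhile limits meiotic resumption, which would otherwise redistribute mitochondria in fully grown cells.

I expect the live and fixed scores to agree closely within each stage, with small differences in brightness and sharpness. A stage that is clustered live should also be clustered by TOMM20, and any difference between growing and fully grown oocytes should run in the same direction with both methods.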